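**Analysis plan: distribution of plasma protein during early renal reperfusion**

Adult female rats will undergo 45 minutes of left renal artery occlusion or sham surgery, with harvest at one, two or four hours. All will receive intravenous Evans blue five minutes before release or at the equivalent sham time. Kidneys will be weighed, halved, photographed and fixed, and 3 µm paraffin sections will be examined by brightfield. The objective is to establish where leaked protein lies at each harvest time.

The primary outcome will be the percentage of tubules per zone with luminal or diffuse cytoplasmic albumin immunostaining, excluding vessels and reabsorption droplets. Peroxidase quenching and antibody-free controls will guard against heme signal. Tubular blueness will not be scored, because thin sections can show no leaked dye despite intense gross color. Evans blue will document overall leak in photographs and, through blue red cells in adjacent unstained sections, blood entry during reperfusion. Because this choice rests on limited qualitative evidence, we will check immunostaining against gross color and relative kidney weight.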